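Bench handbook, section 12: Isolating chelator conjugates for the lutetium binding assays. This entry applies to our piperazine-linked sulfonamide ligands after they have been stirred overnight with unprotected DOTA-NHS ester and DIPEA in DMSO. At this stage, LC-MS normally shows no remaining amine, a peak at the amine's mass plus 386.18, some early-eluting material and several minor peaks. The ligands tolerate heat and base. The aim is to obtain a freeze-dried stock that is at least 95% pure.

1. Proceed directly to purification. Heating at 70 °C first is useful when DOTA-p-nitrophenyl ester leaves extra nitrophenyl groups on the conjugate. The NHS reagent contains no nitrophenyl group, so those adducts cannot form.
2. Dilute with water containing 0.1% TFA and filter, so that the sample binds to the column without blocking it.
3. Run a C18 water/acetonitrile gradient with 0.1% TFA to separate the conjugate from hydrolysed reagent and N-hydroxysuccinimide.
4. Freeze-dry only pure, metal-free fractions, because occupied chelator cannot readily take up lutetium.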